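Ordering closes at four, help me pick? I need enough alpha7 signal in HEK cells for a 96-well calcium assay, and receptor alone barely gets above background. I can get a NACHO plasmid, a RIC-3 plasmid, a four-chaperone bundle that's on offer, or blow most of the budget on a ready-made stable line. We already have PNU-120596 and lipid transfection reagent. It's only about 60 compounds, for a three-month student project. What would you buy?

Buy the NACHO plasmid. It's the best single helper for getting alpha7 to the surface of HEK cells, and with your PNU-120596 it should be enough for 60 compounds. Add RIC-3 only if it's cheap, as it can give a further boost but inhibits in excess. I'd skip the bundle.

Start with alpha7 and NACHO at 1:1, using about 2.5 µg total DNA per well of a six-well plate. The next day, replate onto poly-D-lysine at around 40,000 to 50,000 cells per well, which evens out transfection differences, and assay at 48 hours with Fluo-4 in buffer containing about 2 mM calcium.

Preincubate with 3 to 10 µM PNU for a few minutes, then add 30 µM nicotine while reading. Avoid acetylcholine, which also triggers the cells' own muscarinic calcium response. Include wells with 100 nM methyllycaconitine to confirm that the signal is alpha7. If you're screening for positive modulators, leave PNU out of the test wells and use it as the positive control.

If the signal is still weak, try 1:3 alpha7 to NACHO and a final day at 30 °C. The stable line only earns its price if you can't reach a Z′ of about 0.5 within three weeks, so get a quote and lead time now as a fallback.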